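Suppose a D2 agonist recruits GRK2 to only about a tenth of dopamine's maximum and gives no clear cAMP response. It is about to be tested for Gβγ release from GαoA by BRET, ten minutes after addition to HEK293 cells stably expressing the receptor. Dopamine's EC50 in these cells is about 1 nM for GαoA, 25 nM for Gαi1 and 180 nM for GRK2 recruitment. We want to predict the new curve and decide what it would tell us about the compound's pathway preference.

The signal arises from binding followed by a saturable response. At concentration A, occupancy is A/(A + KA), where KA is the functional dissociation constant. Multiplying by efficacy τ gives a stimulus S, and the fractional response is S^n/(1 + S^n). Substitution yields the operational model:

Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

Em is the system maximum and n is the slope. For n = 1, the fractional plateau is τ/(1 + τ) and the EC50 is KA/(1 + τ).

First, estimate amplification. If dopamine's GRK2 EC50 roughly represents KA, its 180-fold potency gain puts τ near 180 at GαoA. A ligand with a tenth of that efficacy has τ near 18, giving a plateau of 18/19, or about 95%.

Second, therefore, predict a full-height curve, around 95-100% of dopamine, despite the cAMP result. A seemingly generous guess of 50% would require τ to be only 1. Because the ligand's 1 + τ is smaller than dopamine's, its EC50 should shift less between assays. Test up to about 10 µM with the maximum unconstrained.

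Third, rank efficacy where τ is smaller and plateaus still separate, as with Gαi1 or arrestin. Keep read times identical, since binding kinetics can resemble bias, and hold GRK2 steady, since it boosts arrestin recruitment.

Fourth, fit each pathway globally, sharing Em and n across agonists. Amplification multiplies every agonist's τ by a common factor, which cancels on subtraction:

Δlog(τ/KA) = log(τ/KA) of the ligand − log(τ/KA) of dopamine

Only a significant difference in this quantity between pathways supports bias, and it should be checked against a second G protein. A full GαoA curve beside weak recruitment can be unbiased, while an undetectable response supplies no coefficient to compare.

Finally, test the premise, because results across laboratories are mixed. Lower expression, earlier reads or native tissue may restore partial curves. Remeasure dopamine's potency and run the weak agonist aripiprazole. If it reaches dopamine's maximum, plateau height cannot rank efficacy in your cells.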